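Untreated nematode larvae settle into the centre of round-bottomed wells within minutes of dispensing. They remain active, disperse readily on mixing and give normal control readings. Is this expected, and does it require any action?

Yes, this is expected, and it needs no corrective action. Larvae are denser than the medium and most swim too weakly to stay suspended, so they sink and slide to the lowest point of the well. Normal activity, easy dispersal and normal control readings all indicate that they are healthy.

They settle just as quickly in the stock tube or reservoir, so mix the suspension gently every row or so while dispensing to keep numbers even. Otherwise, carry on as you are. Flat-bottomed wells are only worth considering if you later need to count or image individual larvae.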